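Any fly geneticist would take the unmutated parent stock to be the ideal healthy control. I've just read why it may not be. An inbred parent can lose many embryos very early, so mutant mothers whose embryos fail for another reason look no worse. A defect in the reference material ends up as a verdict on the gene.

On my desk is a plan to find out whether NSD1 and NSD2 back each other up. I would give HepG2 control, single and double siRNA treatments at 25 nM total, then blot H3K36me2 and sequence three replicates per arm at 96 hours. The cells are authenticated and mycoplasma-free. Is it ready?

I'm also calling a stock normal without testing the relevant function, which lets an existing fault pose as my result. My control cells are the fly parent, and their fault is that HepG2 makes almost no NSD1 mRNA. The double knockdown would probably amount to NSD2 alone, and I'd wrongly decide that NSD1 can't compensate.

An extra control arm won't supply a missing enzyme. Before committing twelve libraries, I'll measure both targets in my stock by RT-qPCR and western blot against an expressing line. Each must fall from a clearly measurable baseline. If NSD1 is undetectable, both arms containing its siRNA are cancelled here, and the backup question moves to cells verified to make both enzymes.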